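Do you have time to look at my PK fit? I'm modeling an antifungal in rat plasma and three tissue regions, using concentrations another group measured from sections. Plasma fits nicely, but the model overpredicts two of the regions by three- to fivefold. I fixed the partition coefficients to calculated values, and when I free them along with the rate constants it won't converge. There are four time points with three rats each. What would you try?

I'd fix the plasma parameters at their fitted values and estimate only one partition coefficient (Kp) per region. Calculated Kp values are often off by threefold or more, and four time points can rarely identify both partitioning and rate constants, which probably explains the failed convergence.

First plot the observed tissue-to-plasma ratio against time for each region, then work through these possibilities:

1. If the ratio is flat but low, the Kp is probably wrong. Start it at the tissue-to-plasma AUC ratio, fix blood flows to literature values, and fit log-transformed parameters with proportional error and no random effects. Check the plasma unbound fraction behind the calculation too, since small absolute errors matter for highly bound antifungals.

2. The measurements could be low, which gives the same plot. Ask the other group whether the sections were fixed, washed, stained or laser-cut, how they converted area to tissue mass, and whether they checked recovery in each region. Laser-cut samples can read severalfold low despite good spiked standards, which miss earlier losses and trapped drug. One region fitting argues against a general unit error, but not against regional losses. Ideally, get homogenates of each dissectable region from the same rats and fit both sample types, predicting homogenates as C and sections as f × C, with one recovery factor f per region. Ask now, because sections alone can't separate f from Kp, so a fitted Kp will hide that bias.

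3. If the ratio keeps rising and the overprediction is worst early, uptake is probably slow. Hold Kp fixed and estimate one permeability term, initially shared by the two regions. If they sit behind a barrier, as in brain or eye, efflux could also keep the ratio low throughout.

Run the fit from several starting values and profile each parameter. A flat profile means the data can't determine it, so fix it or give it an informative prior. Also check that values below the quantification limit weren't entered as zeros.

If it still won't settle, report regional AUC ratios with intervals from a sparse-sampling method such as Bailer's. Should more rats become available, an earlier and a later time point will probably help more than extra replicates.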